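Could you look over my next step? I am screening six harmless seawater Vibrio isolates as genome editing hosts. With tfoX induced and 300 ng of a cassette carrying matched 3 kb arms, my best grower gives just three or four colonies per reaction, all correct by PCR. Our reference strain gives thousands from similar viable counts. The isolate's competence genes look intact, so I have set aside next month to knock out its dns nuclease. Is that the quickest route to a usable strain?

Try a plasmid swap first. Uptake genes need QstR as well as TfoX, and protecting donor DNA will not switch them on. Your rare, real transformants make this isolate a good candidate. Clone qstR behind tfoX in one inducible operon, then compare it with tfoX alone and empty vector, using equal donor and including your reference. Compare replicate frequencies, resistant colonies over viable cells, on a log scale. A hundredfold gain is possible, though evidence is sparse. If yours stays weak, check quorum sensing and competence transcripts, and return to dns if induction looks normal.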